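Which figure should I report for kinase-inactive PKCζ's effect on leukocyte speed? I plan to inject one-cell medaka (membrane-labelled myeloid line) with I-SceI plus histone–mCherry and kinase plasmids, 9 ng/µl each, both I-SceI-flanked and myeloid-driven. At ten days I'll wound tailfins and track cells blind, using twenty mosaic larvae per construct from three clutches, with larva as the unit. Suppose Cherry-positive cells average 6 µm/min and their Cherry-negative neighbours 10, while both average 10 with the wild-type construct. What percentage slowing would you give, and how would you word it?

Let's put the four numbers on the board: 6 and 10 µm/min with the inactive kinase, and 10 and 10 with wild type. Neighbouring cells share a larva, a wound and an imaging session, so those influences should largely cancel. What else distinguishes a red cell? It carries injected DNA, expresses histone–mCherry and makes extra protein. The wild-type arm has all those features and shows no slowing, so they cannot plausibly explain a gap of 4 µm/min.

Now we should ask whether red really means kinase-expressing, since the plasmids are separate. Co-injected, I-SceI-cut DNAs tend to be inherited and integrated together, and both are myeloid-driven, so we expect substantial though imperfect overlap. Mismatches would not cancel against the wild-type arm, where misclassifying a cell has no effect on speed. We therefore need their direction and size.

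If some unlabelled neighbours expressed inactive kinase, they would pull the reference speed down. Yet they average 10, just like both wild-type groups, so that error looks small. If some red cells lacked the kinase, they would pull the red average up. As a rough illustration, if one in five lacked it, the true expressers would be moving at 5 µm/min, a 50% slowing. Mismatch could thus make our figure somewhat conservative, but it would not create the effect. Naming the group by its reporter keeps the statement accurate without guessing at a correction.

So we report (10 − 6)/10, a 40% slowing, calculating the comparison within each larva and giving the confidence interval across larvae. We could write: "In larvae co-injected with kinase-inactive PKCζ, mCherry-positive leukocytes migrated about 40% more slowly after wounding than their mCherry-negative neighbours (6 versus 10 µm/min), whereas no difference was seen with wild-type PKCζ (10 µm/min in both)."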